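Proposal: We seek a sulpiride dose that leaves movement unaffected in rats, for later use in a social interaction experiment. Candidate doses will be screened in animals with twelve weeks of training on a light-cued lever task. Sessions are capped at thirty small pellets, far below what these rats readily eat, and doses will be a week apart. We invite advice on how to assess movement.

Review: Satiety is the usual worry in a food-rewarded screen, but your pellet cap deals with it. I am more concerned that a dose vetted during a drilled routine will be used in freely chosen behaviour. Practised, signalled actions can withstand dopamine blockade that suppresses spontaneous ones, probably as a result of the training itself.

If you choose pressing speed or pellet retrieval, you may pass a dose that reduces roaming, and later mistake fewer encounters for lower sociability. The dissociation occurs in touchscreen mice. In rats on levers it is only a suspicion, particularly as lever responding often shows greater suppression.

Please measure spontaneous movement directly, because normal task performance cannot certify it. Fit beams near the lever and at the far wall, express each count per minute, and compare every dose with matched vehicle sessions at the delay intended for the social test. Analyse pressing and retrieval separately from these rates. If crossings fall, reject that dose as movement-sparing, however promptly the rats collect their pellets.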